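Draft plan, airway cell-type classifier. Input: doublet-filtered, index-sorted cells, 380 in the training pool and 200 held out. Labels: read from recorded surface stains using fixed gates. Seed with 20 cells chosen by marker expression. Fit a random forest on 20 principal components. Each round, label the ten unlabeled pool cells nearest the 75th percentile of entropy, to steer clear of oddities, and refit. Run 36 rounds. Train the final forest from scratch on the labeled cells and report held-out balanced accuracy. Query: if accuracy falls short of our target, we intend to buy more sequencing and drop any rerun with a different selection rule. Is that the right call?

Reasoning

Could the selection rule cause a shortfall? Picking near the 75th percentile of entropy skips the most uncertain cells, and those might include rare types. That would matter if labeling stopped early. Does it? There are 20 seed cells and 36 rounds of ten. That makes 380, which is the whole pool. Every skipped cell gets labeled eventually, oddities included.

Can the order leave a trace? The labels come from recorded stains and fixed gates, so there is no annotator whose judgment drifts. The final forest is trained from scratch, so it inherits nothing from earlier fits. The seed cells also end up as ordinary members of the same set. Row order might alter the bootstrap draws, but that is equivalent to changing the random seed.

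Does the preprocessing do anything extra? Twenty components could discard a rare type's signal, and doublet filtering could remove some real cells. Neither depends on the selection rule, provided the components are computed in the same way for the final fit. Another rule would repair neither.

Would more sequencing help, then? That is less certain. More index-sorted cells should help if some types have few training examples. They would do little if the surface gates disagree with the transcriptomes. With 200 held-out cells, a narrow miss could also be sampling noise.

Dropping the rerun is the right call, and I am sure of that, because any rule ends with the same 380 labeled cells. More sequencing is a reasonable next step. Before paying, I would train on random subsets of the pool and check that accuracy is still rising near 380. If it is, buy more cells.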